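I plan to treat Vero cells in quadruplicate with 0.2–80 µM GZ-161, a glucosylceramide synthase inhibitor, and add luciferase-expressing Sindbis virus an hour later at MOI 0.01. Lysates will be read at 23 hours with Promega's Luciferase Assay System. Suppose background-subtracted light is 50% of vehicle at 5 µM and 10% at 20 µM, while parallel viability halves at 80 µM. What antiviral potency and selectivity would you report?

Let's put the two curves side by side. Light halves at 5 µM and reaches 10% at 20 µM, giving a Hill slope of about 1.6. Viability halves only at 80 µM. If that curve has a similar slope, we lose roughly 1% of viability at 5 µM and 10% at 20 µM, far too little to explain the signal loss.

Could the virus run out of cells? At MOI 0.01 we infect about 1% initially, and with a Sindbis cycle of roughly six to eight hours, we get about three rounds. Vehicle wells may be nearing a plateau by 23 hours, letting treated wells catch up and understating potency. Conversely, modest inhibition compounds over successive rounds. These effects tie the value to this inoculum and time, as in any multicycle assay, but neither invents antiviral activity.

Could the compound be inhibiting luciferase itself? We remove the medium before lysis and dilute the lysate about sixfold into reagent. Even allowing for accumulation in cells, we would probably carry over submicromolar drug at the midpoint, so it would have to be a potent luciferase inhibitor. We have no particular reason to expect that, and spiking it into vehicle lysate is an easy check.

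We should also compare timescales. One hour can be enough to inhibit the synthase, but existing glycosphingolipids turn over across many hours to days. At micromolar doses, a lipophilic amine like this could also affect the acidic endosomes that Sindbis uses for entry. That leaves the mechanism open without changing the measured potency.

We would report an EC50 of about 5 µM, an EC90 of about 20 µM, a CC50 of about 80 µM and a selectivity index of about 16, for reporter Sindbis in Vero cells at MOI 0.01 and 23 hours. That is moderate, selective antiviral activity, with the CC50 the least certain figure because it sits at our top dose.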